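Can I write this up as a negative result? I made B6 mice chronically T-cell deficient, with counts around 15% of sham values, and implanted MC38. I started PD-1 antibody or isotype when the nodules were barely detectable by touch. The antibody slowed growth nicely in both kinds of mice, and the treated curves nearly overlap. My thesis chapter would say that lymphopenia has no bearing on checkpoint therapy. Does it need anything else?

It needs a harder test. The surviving T cells still work, and they appear sufficient for a tiny immunogenic tumor. Your curves could look like that even if the mice would fail against a greater challenge.

First, try antibody alone versus isotype at several starting volumes, including 100–200 mm³. Larger MC38 tumors respond in some laboratories and resist in others, for unknown reasons, so find out what yours do. Include both hosts, because a sham response cannot tell you whether they will differ. If one size separates them, use it.

If none does, add chemoradiotherapy. It probably releases antigen and makes T-cell expansion in draining nodes the bottleneck. Shams can then gain from anti-PD-1 while severely depleted mice gain nothing.

1. Give 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later, and confirm blood counts after six weeks. Prepare shams alongside.
2. Implant 100,000 MC38 cells under the thigh skin.
3. At 100–150 mm³ (length × width²/2), randomize each host to antibody or isotype. This is day 0.
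4. That day, give all four arms 12 Gy locally with the body shielded, plus one intraperitoneal cisplatin dose of 4 mg/kg.
5. Give antibody or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8.
6. Measure three times weekly until your approved humane endpoint, then test host × treatment × time on log volume in a mixed model.

Support for this recipe is limited, so pilot it too. Shams should show a temporary delay from chemoradiotherapy and a clear further gain from antibody. Without that gain, the comparison is uninformative. If the hosts gain equally, try a more demanding setting.

For mechanism, sample separate mice on days 6, 9 and 12. Count PD-1-positive and PD-1-negative tumor CD8 cells separately, and obtain absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes. Tumor CD8 totals and nodal percentages can look deceptively normal.

Put every setting in your chapter, and tie each conclusion to its setting.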